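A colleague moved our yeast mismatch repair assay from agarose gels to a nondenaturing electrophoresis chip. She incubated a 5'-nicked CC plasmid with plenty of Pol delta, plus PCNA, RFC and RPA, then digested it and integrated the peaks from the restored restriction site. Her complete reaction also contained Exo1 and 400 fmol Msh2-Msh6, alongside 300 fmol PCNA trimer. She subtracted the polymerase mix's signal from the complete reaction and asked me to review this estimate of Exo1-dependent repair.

The subtraction will underestimate repair. Pol delta alone restores the site by strand displacement, but Msh2-Msh6 suppresses this through its PCNA interaction, without needing to bind the mispair. Her slight molar excess over PCNA, about 1.3-fold, should nearly abolish that background. She should run Msh2-Msh6 without nuclease and use that as her baseline. Expect product from the polymerase mix, almost none once Msh2-Msh6 joins it, and recovery with Exo1 or Rad27. She should also inspect peak positions, checking against a gel, because displacement leaves a flap that slows one fragment.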